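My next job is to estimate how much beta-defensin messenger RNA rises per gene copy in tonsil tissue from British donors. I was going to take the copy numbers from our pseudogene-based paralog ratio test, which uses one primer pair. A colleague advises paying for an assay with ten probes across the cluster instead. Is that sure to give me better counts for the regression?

Yes, as far as missed copies go. Multiplex ligation-dependent probe amplification (MLPA) recovers the copy that a primer-site variant hides from a single pair. Without it, I'd risk confident, repeatable counts that are one short, as about a tenth are with one such test in Europeans. Those errors are commoner at high counts, so they could distort my slope. I'll mark any unconfirmed call along the lines of "5 detected, 6 not excluded", run MLPA with 2-, 4-, 6- and 8-copy standards, and regress expression on the MLPA counts.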